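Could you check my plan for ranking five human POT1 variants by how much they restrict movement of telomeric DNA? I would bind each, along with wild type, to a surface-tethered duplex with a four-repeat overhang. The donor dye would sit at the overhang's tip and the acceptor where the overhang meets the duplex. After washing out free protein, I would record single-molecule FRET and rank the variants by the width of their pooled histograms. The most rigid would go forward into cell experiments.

A ranking by histogram width could send a mobile variant forward as your most rigid. Wild-type human POT1 on four repeats gives a stable low peak even while over half the molecules fluctuate, because brief spikes contribute few frames.

Rank from individual traces instead. Keep the tip donor and move the acceptor 4.5 base pairs inside the duplex, which roughly doubles wild type's largest upward swings. Your variants need not gain as much, so record both placements.

Inspect a few hundred traces per sample at 100 ms per frame, looking for donor and acceptor intensities changing in opposite directions. Score the fraction fluctuating and the swing height above each sample's own bound baseline.

A weak binder could flicker simply by leaving the DNA. Compare each protein with bare DNA, titrate it from 1 to 50 nM, and challenge it for 30 minutes with ten-fold excess competitor DNA. Count fluctuations as movement within the complex if they are independent of concentration and the bound signal persists.

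Take forward the variants that stay bound yet swing less than wild type at both placements.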